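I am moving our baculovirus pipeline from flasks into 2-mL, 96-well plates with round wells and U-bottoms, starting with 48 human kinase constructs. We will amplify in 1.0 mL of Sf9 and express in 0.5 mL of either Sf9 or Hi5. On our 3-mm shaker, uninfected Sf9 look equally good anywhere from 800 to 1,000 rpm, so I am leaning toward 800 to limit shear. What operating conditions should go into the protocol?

Specify 1,200 rpm for growth, transfection, amplification and expression. Your whole range is probably too slow for the cells that will make your virus and protein. Hi5 settle and grow poorly below roughly that speed, and infected Sf9 swell enough to settle too, making even the amplification unreliable. Healthy Sf9 are smaller and cannot reveal this. On your orbit, 800 rpm gives about 1.1 g, under half the 2.4 g at 1,200.

Before committing the kinases, try 1,000, 1,200 and 1,400 rpm with Hi5 and visibly swollen, infected Sf9 at your intended volumes. The recommendation traces to one laboratory, and the penalty for going slower has not been quantified. Immediately after each stop, inspect for pellets and take an upper-liquid count. Resuspend and recount, treating an increase as settling. Choose a setting that keeps cells suspended and viable without wetting the seal.

Incubate under breathable film at 27 °C and around 70% humidity, limiting each stage to about four days because of evaporation. Keep a few constructs in flasks to benchmark titer and yield.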